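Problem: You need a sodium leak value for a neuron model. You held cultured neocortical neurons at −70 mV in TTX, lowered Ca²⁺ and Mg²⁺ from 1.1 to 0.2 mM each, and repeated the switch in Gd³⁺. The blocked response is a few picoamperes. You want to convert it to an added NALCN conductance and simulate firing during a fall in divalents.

Check before converting: Low divalents can also recruit a voltage-dependent outward current that Gd³⁺ blocks. It cancels inward current near rest, so your model could receive as little as a third of the true gain.

Remedy: In 1 µM TTX, record 50 ms steps from −100 to −50 mV in both solutions, with and without 10 µM Gd³⁺. Leave leak subtraction off and average the final 5 ms. Calculate D(V) as the low-minus-normal current without Gd³⁺ minus that with it.

Reversal well below 0 mV signals contamination. If D(V)/V levels off at the most negative steps, use g = D(−100)/(−100 mV), equivalent to 0.7 × D(−100) at rest. Otherwise, try lower voltages and leave g unresolved. The outward current is known from only one preparation, so keep your original value if D(V) is linear and points to zero near 0 mV.

Limits: Do not make g the model's ceiling. NALCN in cell lines can lose conductance with hyperpolarization, which could leave g nearly threefold low. Other Gd³⁺-sensitive currents could inflate it. Simulate both possibilities.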